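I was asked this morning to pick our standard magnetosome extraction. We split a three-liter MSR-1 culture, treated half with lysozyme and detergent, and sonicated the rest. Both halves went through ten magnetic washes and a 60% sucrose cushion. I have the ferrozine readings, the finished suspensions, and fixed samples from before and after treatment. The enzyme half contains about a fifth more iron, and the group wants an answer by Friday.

I cannot call that extra fifth yield until I know how many cells opened. Unopened cells follow the magnet and can cross the cushion. They also keep the iron that lysed cells shed, which matters because magnetite may be just 25–45% of the total.

First I will count the fixed samples with a permeant DNA stain, taking u as after divided by before. My readings are inflated by a factor of 1 + k × u / [f × (1 − u)], with f the magnetite share and k the recovery of cells relative to free particles. I will try f from 0.25 to 0.45 and k from 0 to 1. If the enzyme missed a tenth of the cells, equal recovery would add 25–45%, enough to explain its whole lead.

That is only a calculation, so I will also scan many low-magnification electron microscopy fields and compare a resonicated, rewashed aliquot with one merely rewashed. If cells and extra iron vanish together, carryover is likely. Any suspension containing cells gets disrupted, purified and assayed again before I choose.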